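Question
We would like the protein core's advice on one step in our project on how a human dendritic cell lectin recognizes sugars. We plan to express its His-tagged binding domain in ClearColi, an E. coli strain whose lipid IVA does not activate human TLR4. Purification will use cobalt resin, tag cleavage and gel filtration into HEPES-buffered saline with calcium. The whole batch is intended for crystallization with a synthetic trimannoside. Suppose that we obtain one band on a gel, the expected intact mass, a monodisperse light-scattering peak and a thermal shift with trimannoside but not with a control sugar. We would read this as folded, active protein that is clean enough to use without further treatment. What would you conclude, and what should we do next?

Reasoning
ClearColi was designed to keep endotoxin from triggering human cells, so the first question is whether its remaining lipid matters for your purpose. Lipid IVA can still accompany a purified protein, and it can antagonize human TLR4, which could confuse a dendritic cell assay. Your whole batch is going into crystallization drops, however, where there is no receptor to respond.

A lectin raises a more specific possibility, which is that it could carry bacterial sugar through purification in its binding site. Some mannose-binding lectins recognize the core sugars of ordinary lipopolysaccharide. Lipid IVA is known to lack that core, so the likeliest competitor is absent. A shift with trimannoside but not the control sugar also shows that sites are available and selective. Lipid might instead gather the protein into micelles, but a substantial amount of that should disturb the monodisperse scattering peak.

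Folding deserves a look because, if this is a C-type domain as the calcium suggests, it has disulfides that E. coli does not always form correctly. One band and the expected mass would not settle that alone. Yet a largely misfolded preparation would be unlikely to give both a uniform peak and a melting transition that responds to the right sugar. The same result argues against leached cobalt or insufficient calcium having disabled the site, and tag cleavage followed by gel filtration leaves little opportunity for cobalt to persist.

Finally, a thermal shift does not prove that every molecule is active. That would matter for measuring binding stoichiometry, but crystallization with excess ligand does not require a known active fraction. Another purification step would cost protein without addressing any defect you have reason to suspect.

We would therefore agree, with good confidence, that those results indicate folded, sugar-binding protein that is clean enough for this use, although no quality check can promise crystals. Concentrate it in the calcium-containing buffer, add the trimannoside in excess and set up your screens without further treatment.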